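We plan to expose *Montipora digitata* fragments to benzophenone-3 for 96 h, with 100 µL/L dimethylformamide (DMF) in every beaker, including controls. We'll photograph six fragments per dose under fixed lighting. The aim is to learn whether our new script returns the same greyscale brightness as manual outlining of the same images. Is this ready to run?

Colour is your only readout, and a response that needs extra steps to appear can miss a real effect. In proximity labelling, similarly, a protein's true neighbour can go unseen because it accepts the label poorly. Here, DMF below your dose can make this coral eject its digestive filaments, although survival, tissue, colour and photosynthetic yield look normal at fifteen times that dose.

To mislead you, though, normal colour would have to be taken as evidence of an unstressed animal. You are asking whether two methods agree on identical pixels. Your fragments may well be stressed, but both methods receive the same picture either way. Run it as planned.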